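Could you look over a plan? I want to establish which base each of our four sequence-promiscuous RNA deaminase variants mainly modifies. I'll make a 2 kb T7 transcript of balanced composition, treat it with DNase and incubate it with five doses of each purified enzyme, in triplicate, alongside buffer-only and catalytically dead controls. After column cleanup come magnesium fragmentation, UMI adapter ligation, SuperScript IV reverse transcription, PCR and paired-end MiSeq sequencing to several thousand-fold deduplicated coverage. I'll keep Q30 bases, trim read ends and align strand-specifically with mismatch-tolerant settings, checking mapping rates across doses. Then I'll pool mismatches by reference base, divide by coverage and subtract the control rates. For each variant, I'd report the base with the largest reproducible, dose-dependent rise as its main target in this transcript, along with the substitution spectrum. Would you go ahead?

Counting mismatches identifies the main target only if the competing modifications are read as mismatches with similar efficiency. For many RNA modifications that fails, because the product is silent or stops reverse transcriptase. Deamination is a favourable case. Adenosine becomes inosine, which reads as G, and cytidine becomes ordinary uridine, which reads as T. SuperScript IV copies both well, so the two rates should be comparable. Uridine has no amino group to lose.

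Guanosine is the possible exception, since xanthosine pairs ambiguously and can slow the polymerase, leading to an undercount. However, assuming your variants descend from the usual adenosine or cytidine deaminases, attacking guanosine would mean removing an amino group from a quite differently placed ring position. Relaxed sequence preference gives little reason to expect that, and I would not add an assay for it.

Heavily edited reads could fail to align, hiding the very activity you want to measure, but tolerant alignment and mapping rates across doses address that. Saturation could let a secondary target catch up at high enzyme levels, which the five doses should reveal. Folding will also affect which bases are accessible, particularly for enzymes that prefer duplexes or loops, but you have limited the claim to this transcript.

Transcription errors, reverse transcription errors and any cytidine deamination during hot magnesium fragmentation should appear equally in the controls and subtract out. The dead enzymes provide a reasonable check on copurifying activities, while DNase treatment and adapter ligation to RNA leave little opportunity for template DNA to dilute the signal. With roughly 500 positions per base at your coverage, sampling noise should be small beside any substantial editing.

I would go ahead as planned. I am fairly confident that the risk of naming the wrong base is low, because both expected products are read directly, and the substitution spectrum you already intend to report will show whether each rise is the expected A-to-G or C-to-T change.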